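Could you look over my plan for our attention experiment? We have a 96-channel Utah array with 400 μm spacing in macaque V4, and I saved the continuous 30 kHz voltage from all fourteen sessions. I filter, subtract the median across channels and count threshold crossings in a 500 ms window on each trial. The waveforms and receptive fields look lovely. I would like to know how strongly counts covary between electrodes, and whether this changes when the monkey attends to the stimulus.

The change that matters most is to whiten the voltages across channels before you threshold. The median removes only what the whole array shares. Leftover background can still push electrodes 400 μm apart over threshold together, even with lovely waveforms and receptive fields. If a fraction c of events are shared artifacts and counts are Poisson-like, r_observed ≈ c + (1 − c)r_true, so 10% contamination would make 0.10 read as 0.19.

First find, for each pair, the fraction of crossings coinciding within ±0.5 ms. Chance is about the partner's rate times 1 ms, or 3% at 30 spikes/s. If you are already there, whitening may add little. A widespread excess will survive dropping a few channels, so reprocess as follows.

1. High-pass at 300 Hz with a third-order Butterworth filter, forward and backward. Remove dead channels and subtract the across-channel median to get X, channels by samples.
2. Decompose the channel covariance as C = EΛEᵀ. Build the ZCA matrix W = E(Λ + εI)^(−1/2)Eᵀ, with ε just large enough to stabilize near-zero eigenvalues.
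3. Mark events exceeding 3σ in WX.
4. Recompute C from X without those events, so it describes background alone. Rebuild W and apply it to all of X.
5. Detect negative crossings at 6σ of the whitened background, align each to its local minimum, and inspect waveforms before settling on that threshold.
6. Reject deflections beyond 20σ, and keep the lower of two minima within 0.2 ms.

Plot coincidences and correlations against distance for both versions. The excess should largely disappear while most channels keep their rates and waveforms. If rates drop, match them, since losing spikes also lowers correlations. Only then compare attention conditions, remembering that drift and multiunit pooling can still raise the values.

Whitening could distort real submillisecond synchrony, and the evidence for it is limited and qualitative, so let your own comparison establish the size of the inflation.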